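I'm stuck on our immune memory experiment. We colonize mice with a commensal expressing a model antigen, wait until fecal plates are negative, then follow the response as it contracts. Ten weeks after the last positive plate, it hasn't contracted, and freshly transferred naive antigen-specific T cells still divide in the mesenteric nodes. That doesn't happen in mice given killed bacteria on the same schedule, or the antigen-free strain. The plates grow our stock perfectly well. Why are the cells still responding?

My best bet is that the mice are still colonized. Fecal plates measure shedding, and a strain can remain in the gut through weeks of negatives. Dividing naive cells indicate that antigen is still being presented, and your controls tie that to the live, antigen-expressing strain. A population in gut contents, mucus, crypts, Peyer's patches or the nodes themselves could supply it. Growing your stock doesn't show that the plates recover rare, host-adapted cells, especially if selection relies on a marker they could lose.

Less likely, the bacteria are gone but left an antigen depot, for example on follicular dendritic cells. Killed bacteria don't exclude this, since live ones deliver more antigen to different places.

I'd first take a few mice, collect a final pellet, and weigh and plate the contents of the proximal small intestine, ileum, cecum and colon separately, since carriage may be regional. Also culture the washed, homogenized segments, Peyer's patches and mesenteric nodes. Include enrichment broth, plate with and without selection, and run qPCR for the antigen gene. Spike contents and tissue from uncolonized mice to establish your detection limits. Confirmed colonies settle it, whereas DNA alone doesn't prove viability.

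Then give half the remaining mice two weeks of an antibiotic that kills your strain and reaches tissue, and repeat the transfer a few weeks later. Include treated, freshly antigen-challenged controls to show that presentation still works. Loss of division points to a live reservoir, while continued division with negative contents and tissues favors a depot.

For the next experiment, end colonization with antibiotics on a fixed day, or use an auxotrophic strain that can't persist, and check clearance at necropsy in a few mice. Time contraction from when transferred cells stop dividing.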